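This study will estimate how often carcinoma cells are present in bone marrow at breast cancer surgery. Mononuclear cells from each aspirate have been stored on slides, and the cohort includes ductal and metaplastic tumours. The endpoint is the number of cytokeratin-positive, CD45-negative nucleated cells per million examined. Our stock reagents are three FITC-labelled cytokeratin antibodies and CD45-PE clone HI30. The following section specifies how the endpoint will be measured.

Metaplastic tumours often express cytokeratin weakly. Pooling our FITC conjugates would cover many isoforms yet could leave around nine in ten dim cells uncounted. All slides will therefore receive unconjugated IgG1 clones AE1, AE3 and CK3-6H5, followed by Alexa Fluor 488 anti-mouse IgG1 to put more dye on each target. The IgG2a clone 5B1 will replace HI30, an IgG1 that this secondary would also label. Since marrow performance is unestablished, we will first check detection in control marrow spiked with a low-expressing line. Wholly cytokeratin-negative cells will remain undetectable.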